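A microbiologist would naturally assume that if bacteria lacking their transferrin receptor still grow on this iron-carrying protein, the receptor is dispensable. Yet when free iron is only mildly restricted, growth can continue, probably because another transporter collects iron that transferrin releases. A deletion abolishes an outcome only when nothing else can deliver it.

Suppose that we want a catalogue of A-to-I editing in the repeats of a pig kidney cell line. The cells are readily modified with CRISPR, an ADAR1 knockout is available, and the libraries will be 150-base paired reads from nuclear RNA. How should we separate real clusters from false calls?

The available knockout is a tempting blank, but a mismatch, like a bacterial colony, doesn't reveal what produced it. ADAR1 corresponds to the receptor, and the nuclear enzyme ADAR2 to the other transporter. Subtracting surviving calls could strip real editing from the catalogue.

An ADAR1 knockout cannot be assumed free of editing. In human cells, ADAR2 can sustain nearly half of clustered Alu editing, chiefly in introns, which abound in nuclear RNA. Findings vary between laboratories, and pigs have different repeats, so here this is a suspicion to test.

Make an ADAR1/ADAR2 double knockout and sequence all three genotypes. Find clusters in pooled wild-type replicates, then recount G/(A+G) over their reference adenosines in each. Accept those falling by at least 85% in the double knockout, reject those essentially unchanged, and leave the rest ambiguous. Use the single knockout only to measure ADAR1 dependence.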